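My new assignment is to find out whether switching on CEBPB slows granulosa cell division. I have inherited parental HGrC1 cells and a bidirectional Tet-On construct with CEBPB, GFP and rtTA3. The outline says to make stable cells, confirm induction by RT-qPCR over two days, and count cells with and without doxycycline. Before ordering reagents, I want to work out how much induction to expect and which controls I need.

From the vector alone I would guess 10- to 100-fold, but this host changes the prediction. HGrC1 was immortalized with Tet-Off and still produces tTA. That should drive CEBPB without doxycycline, and rtTA3 should take over with it. I therefore expect high, roughly level expression, and my first guess could be wrong by one or two orders of magnitude. Buying tetracycline-free serum would only keep tTA active.

First, I will read the line's derivation and list every introduced regulator, along with the promoter behind each immortalizing gene.

Second, I will give parental cells a Tet-responsive reporter lacking rtTA. If it is bright and doxycycline dims it, resident tTA is working. Any tTA PCR belongs on these cells too, because my vector's rtTA3 is so similar.

Third, I will pilot the full construct with and without drug at 0, 24 and 48 hours. ΔCt is transgene Ct minus reference Ct, and induction is 2^(untreated ΔCt − treated ΔCt). Baseline ΔCt and GFP deserve the closest look, since normalization erases the starting level. A ratio around one means "already on" if transcript is abundant, but suggests failed delivery or activation if it is scarce.

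Fourth, I will count parental cells grown with and without doxycycline. If tTA drives the immortalizing genes, the drug could slow division by itself, and I might wrongly credit CEBPB. Both this effect and the flat time course are deductions that I need to measure.

Finally, I will settle the design. With active tTA, I can study sustained expression by comparing several CEBPB clones against identically selected GFP-only clones. If we need a defined start, I will use cumate control, transient transfection or a host without tTA. I will call a sample uninduced only after showing that it expresses a small fraction of the induced level.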